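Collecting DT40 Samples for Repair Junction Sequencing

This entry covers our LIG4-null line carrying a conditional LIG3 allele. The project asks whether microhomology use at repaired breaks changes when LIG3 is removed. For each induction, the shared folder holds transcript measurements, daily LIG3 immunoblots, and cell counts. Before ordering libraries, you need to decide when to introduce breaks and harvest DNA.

1. Prepare whole-cell extracts from induced and control cultures daily through day 5, including day 3.5. Ligation collapses by days 2 to 3 while the band survives, so blots cannot set the harvest.
2. Incubate 0.5 to 2 µg of extract with 50 ng of cohesive-ended linear plasmid for one hour at 25°C in ligation buffer containing 10 mM MgCl2 and 1 mM ATP. LIG3 dominates this reaction, even though LIG1 and, where present, LIG4 repair breaks in cells.
3. Deproteinize, run a gel, and compare products/(products + linear substrate) with diluted control extract to estimate remaining activity.
4. Score apoptosis in parallel, because it rises around day 4 and fragments DNA. Other groups' experience is mixed, so verify both curves for this line.
5. Fit cutting and harvest between activity loss and apoptosis, usually days 3 to 3.5. This matters most, since waiting for a blank lane means sequencing dying cells.
6. Confirm junction patterns in null cells rescued by another mitochondrially targeted ligase, because undetectable LIG3 could still seal some breaks.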